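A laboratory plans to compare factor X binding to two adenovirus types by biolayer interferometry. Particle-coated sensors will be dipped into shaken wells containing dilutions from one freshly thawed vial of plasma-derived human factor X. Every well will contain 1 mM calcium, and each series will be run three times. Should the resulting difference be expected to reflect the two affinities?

The obvious worry is that binding requires calcium, but every well supplies it. Less obvious is the dependence on a single preparation. Constituents that a manufacturer doesn't control can have effects of their own, which replication preserves. Dairy lactoferrin, for example, can inhibit yeasts much better than the pure milk protein, probably owing to fragments in the powder.

Here the suspect is residual factor Xa, a protease that may attack susceptible capsids. The replicates could agree closely and still misstate the difference between types, in an unpredictable direction.

In surface plasmon resonance, trace Xa disturbs measurements on some adenovirus types but not others, even from a shared stock. In interferometry this remains a suspicion, so test it. Incubate half the factor X with the covalent inhibitor GGACK at 125 µM for 30 minutes on ice, and mock-treat the rest. Dialyze separately, match concentrations, and compare both portions on fresh sensors of each type. If Xa interferes, the portions should disagree on at least one type. Use the inhibited portion for both affinities.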